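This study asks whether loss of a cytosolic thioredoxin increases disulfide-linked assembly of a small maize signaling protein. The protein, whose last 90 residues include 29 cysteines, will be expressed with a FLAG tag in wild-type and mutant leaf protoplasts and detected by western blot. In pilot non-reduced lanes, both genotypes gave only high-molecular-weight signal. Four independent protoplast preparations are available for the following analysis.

Monomer is absent even from wild type, so additional disulfides in the mutant could not raise the oligomer fraction. We will therefore compare genotypes under partial reduction, which should release weakly crosslinked subunits first. Thiol-blocked lysates will be heated identically in a provisional series of 0, 1, 4, 10 and 30% β-mercaptoethanol, since customary doses may reduce this tail incompletely. The endpoint, oligomer/(monomer + dimer + oligomer), will be replicated at one dose leaving wild type clearly mixed and interpreted as resistance to reduction. Its direction must agree across informative doses.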